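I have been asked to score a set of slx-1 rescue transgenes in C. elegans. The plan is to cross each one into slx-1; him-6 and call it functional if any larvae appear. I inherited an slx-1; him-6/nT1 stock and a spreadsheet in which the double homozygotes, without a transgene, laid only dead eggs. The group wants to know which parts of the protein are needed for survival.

Every rescue call rests on that zero, so I need to check it first. All those mothers came from nT1 parents, and the parental balancer can affect apparent viability even in animals that no longer carry it. This genotype gives no viable progeny when derived from nT1, but roughly 15–20% when derived from hT2. If my crosses change the stock history, a useless transgene could appear to rescue.

I will build slx-1/hT2; him-6 from mutations outcrossed at least four times, and freeze it early because him-6 destabilizes the genome. I will pick non-green L4s from green mothers and divide hatched eggs by eggs laid, using only that first homozygous generation. Every transgene goes into this same background, alongside a control without one. Rescue will mean a rise above that control toward the him-6 single-mutant level, a little over 40%.

The cause of the discrepancy is unknown, and background effects are not fully excluded. I will therefore also try propagating the unbalanced double, genotype the survivors, and repeat the baseline with a second allele.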